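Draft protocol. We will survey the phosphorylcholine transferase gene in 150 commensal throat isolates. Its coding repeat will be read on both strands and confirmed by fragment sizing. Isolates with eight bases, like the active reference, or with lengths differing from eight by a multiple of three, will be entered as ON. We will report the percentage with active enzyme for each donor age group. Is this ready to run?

Comments. Miscounting a single-base run is the usual worry, but independent sizing covers that.

My concern is that something is scored as working because it looks unbroken. Such scores run high whenever the real task demands more than the inspection does. In some Arabidopsis repair mutants, chromosomes seem whole at the first meiotic division and fall into pieces at the second, probably because cohesion had been holding the fragments together.

Here the thing that looks unbroken is the reading frame, and the real task is modifying a protein. The active percentage may be inflated, and an age group rich in other in-frame lengths could appear falsely different.

This enzyme gives no detectable modification with an eleven-base tract, although that adds only one glycine. Nobody knows why, so we cannot predict other in-frame lengths. Please revise as follows.

1. Record frame and function separately. Predict ON for eight bases in an otherwise identical gene, and OFF for disabling frameshifts.
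2. Leave other in-frame lengths unresolved until tested, expecting eleven to be inactive.
3. Blot denatured samples from several isolates per length, with active and frameshifted controls, confirming tract length and acceptor protein.
4. Meanwhile, report a range from ON alone to ON plus unresolved.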